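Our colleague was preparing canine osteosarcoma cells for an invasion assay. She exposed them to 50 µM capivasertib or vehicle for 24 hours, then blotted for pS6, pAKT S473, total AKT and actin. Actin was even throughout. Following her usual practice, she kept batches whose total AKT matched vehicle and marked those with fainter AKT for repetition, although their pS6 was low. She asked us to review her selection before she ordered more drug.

The rejected lanes have faint AKT alongside intact actin and low pS6. That combination fits a drug response, because long exposure to an ATP-competitive inhibitor can reduce the amount of AKT itself. Underloading, degradation or cell death would tend to weaken all the bands. Her selection may therefore have removed successful treatments and might even favor weak ones.

She should rebuild it as follows.

1. Run about three independent pilots with these cells at this dose and duration, including vehicle replicates. AKT loss has no established general size, so she needs to measure it in her canine line. Check viability in parallel, and add pPRAS40 or pGSK3β because pS6 reports on AKT only indirectly.

2. Assess loading and sample integrity from actin or a total protein stain.

3. Divide each band by its lane's loading control, then divide by the corresponding vehicle value. Using pAKT/total AKT alone would confuse a loss of protein with a gain in pAKT.

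4. Record which way pAKT moves. Capivasertib usually raises it even though the bound kinase is inactive, but decreases occur in some settings with this class. If an expected rise is absent while pS6 drops, check whether there is simply less AKT to phosphorylate.

5. Choose numerical limits from the treated pilots and the scatter among vehicles. Verify that treated samples pass and that one vehicle compared with another fails. Freeze the limits before measuring invasion.

6. Accept evenly loaded batches with reduced pS6/actin, confirmed by pPRAS40 or pGSK3β. Lower total AKT does not fail a batch. Neither does unchanged AKT, since some cells retain it.

She can then rescore all her saved lysates under the same rule. A pass will show that the pathway was inhibited, though it cannot prove that an invasion phenotype at 50 µM is specific to AKT.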